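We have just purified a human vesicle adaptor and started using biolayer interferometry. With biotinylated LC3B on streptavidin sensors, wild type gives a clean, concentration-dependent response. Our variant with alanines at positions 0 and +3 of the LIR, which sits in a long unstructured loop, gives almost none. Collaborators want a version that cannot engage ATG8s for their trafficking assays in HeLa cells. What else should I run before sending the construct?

Your flat trace establishes loss of LC3B binding, but their cells offer other partners. The same variant could still engage most ATG8s and traffic normally, leading your collaborators to dismiss a real requirement.

Purify one more variant, with the core and the following flank removed. Try deleting −1 to +8, refined by conservation and a model of the complex. This span has only been supported in one protein, so treat it as provisional.

Most of your effort should go into the full grid. Load sensors to comparable levels with LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, and titrate all three adaptor versions over each. Subtract reference sensors, verify each surface with a known binder such as p62, and compare affinities with wild type.

Label a variant binding-deficient only if all the wild-type interactions are greatly weakened. If neither manages that, move the boundaries or search for a second motif. If both do, recommend the substitutions.

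Send both with their profiles, and ask your collaborators to verify expression, localization and turnover.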